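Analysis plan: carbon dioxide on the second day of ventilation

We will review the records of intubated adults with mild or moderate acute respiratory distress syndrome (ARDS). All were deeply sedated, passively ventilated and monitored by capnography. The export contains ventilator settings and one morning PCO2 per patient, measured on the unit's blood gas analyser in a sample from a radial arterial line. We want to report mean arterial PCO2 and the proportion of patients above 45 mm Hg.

The source of the measurement determines whether any adjustment is needed. When ordinary end-tidal PCO2 stands in for arterial PCO2, it runs low, by roughly 10 mm Hg in ARDS, and hypercapnia is undercounted. A study relying on exhaled gas would have reason to use a 10-second end-inspiratory hold followed by a 4-second expiration, which removes the average gap and slightly overshoots.

Our values were measured in arterial blood. The gap between blood and breath does not enter them, so we will analyse them as recorded.

1. We will confirm that each patient appears once and that the sample was drawn on the second day of ventilation.
2. We will express all values in mm Hg, multiplying any reported in kPa by 7.5, and use results reported at 37 °C throughout.
3. We will exclude samples flagged for air bubbles, clots or delayed processing. Implausible entries will be checked against the original report, and all exclusions and missing values will be counted.
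4. We will plot the distribution and report its mean and standard deviation (SD). The 95% confidence interval will be the mean ± t × SD/√n, where n is the number of patients and t has n − 1 degrees of freedom. If the distribution is skewed, we will add the median and interquartile range.
5. We will divide the number of patients above 45 mm Hg by the number with a valid result and give a 95% Wilson interval.
6. We will summarise tidal volume and respiratory rate alongside these results, so that readers can relate them to the ventilation delivered.

No offset will be applied, and the threshold will remain at 45 mm Hg.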